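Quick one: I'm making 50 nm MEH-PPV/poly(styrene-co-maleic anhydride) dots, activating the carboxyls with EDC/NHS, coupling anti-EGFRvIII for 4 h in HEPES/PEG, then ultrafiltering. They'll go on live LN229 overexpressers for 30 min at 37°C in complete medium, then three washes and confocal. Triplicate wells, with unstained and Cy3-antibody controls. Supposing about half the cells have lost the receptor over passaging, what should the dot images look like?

MEH-PPV supplies the bright orange-red fluorescence, while the hydrolysed maleic anhydride groups give each dot a negatively charged surface and the carboxyls for attaching antibody. Each dot can carry several antibodies, so it holds tightly to a cell displaying plenty of EGFRvIII. At 37°C, some of the bound dots will also be taken into endosomes.

Cells without the receptor can still take up 50 nm particles, so I did wonder whether they would light up too. For that to hide the difference, nonspecific uptake would have to rival binding to an overexpressed receptor. With anionic dots, serum proteins reducing sticking, only 30 minutes of exposure and three washes, that is unlikely for a well-dispersed preparation. Any wild-type EGFR left on those cells lacks the junction epitope that a vIII-specific antibody recognises.

You should therefore see a mixed field, with roughly half the cells clearly labelled and the rest dark or showing a few faint specks. The positive cells should have a dotted outline at the membrane plus some internal puncta, with unlabelled nuclei and brightness varying with expression. They may sit in small patches where sister cells have stayed together. The Cy3-antibody wells should show about the same positive fraction, probably with a smoother outline. Set the background from the unstained wells and keep the settings fixed across the dot wells, and the split should be easy to count.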